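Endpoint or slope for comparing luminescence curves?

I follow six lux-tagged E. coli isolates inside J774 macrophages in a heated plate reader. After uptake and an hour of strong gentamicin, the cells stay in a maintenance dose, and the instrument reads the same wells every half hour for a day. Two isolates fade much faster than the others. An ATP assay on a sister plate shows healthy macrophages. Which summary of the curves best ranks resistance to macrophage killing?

Neither summary can tell you why the light fades. A bacterium stops glowing whether the macrophage kills it or it emerges alive and meets the gentamicin. Your two fading isolates might simply come out more often. The ATP result does not exclude this, because a few dying cells can eject bacteria while the well as a whole reads as healthy.

Run a companion plate for colony counts, with separate wells for each time point.

1. Straight after the strong gentamicin, wash, lyse and plate baseline wells to get L0. Put the others in the maintenance dose.
2. Two hours ahead of each harvest, wash at least twice and change to medium without antibiotics. Plate the final wash to reveal any carryover.
3. At harvest, take off all the medium before any rinsing and plate it, spinning it down first if bacteria are scarce. The count per well is S.
4. Lyse the cells in that same well and plate them to get L.

Any division outside the cells inflates S. Your reader's optical density mode cannot rule this out, as sparse bacteria can divide well before they register. For each isolate, incubate macrophage-free supernatant and plate timed samples, or watch for division in that medium under a microscope. If they multiply within two hours, use a shorter interval and confirm that you still detect release. Never leave the drug out overnight.

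Rank on retention, L/L0, and show the release fraction, S/(S+L), and total viable recovery, (S+L)/L0, next to it. Poor retention with little release fits clearance, whereas poor retention with heavy release leaves survival unresolved.

Adding S back does not restore bacteria that left and died earlier, so an unchanged order does not exclude bias. Sample several intervals before estimating cumulative loss, and use live imaging if you can to separate ejection from detached infected cells. If release stays low and similar in all six, the ordinary ranking will do.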